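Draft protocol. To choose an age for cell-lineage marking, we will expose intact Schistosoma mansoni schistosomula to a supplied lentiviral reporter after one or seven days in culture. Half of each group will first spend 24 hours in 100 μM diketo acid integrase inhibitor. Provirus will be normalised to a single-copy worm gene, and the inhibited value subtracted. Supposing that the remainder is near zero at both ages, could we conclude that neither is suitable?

Comments. Older larvae may yield more DNA, but normalising to a worm gene already allows for that.

The subtraction is more troubling, because it defines background as whatever survives a drug given to a whole organism. If the drug never engages its target, that supposed background contains the real signal as well, and subtracting it erases the result. Here, both ages could score zero while carrying integrated vector, and the lineage project would be dropped for nothing.

A zero remainder would thus rule out neither age. Antiretroviral-treated schistosomula can give the untreated signal, or more, when sequencing supports integration. This extends to nevirapine, which needs no metabolic activation. Poor entry or active export may be responsible, though neither is established. The evidence is narrow, but roughly equal readings are the sensible default. Please replace the subtraction as follows.

1. At each age, compare active, DNase-treated vector with a matched dose inactivated at 65°C for two hours.
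2. Preamplify between vector and host retrotransposons with two independent anchor sets, and run vector-specific qPCR. Divide by the copies in equally diluted, unamplified DNA.
3. Sequence junctions, requiring the vector end and at least 30 uniquely mapped host bases at mapping quality 30.
4. Keep any age at which heating abolishes the signal and authentic junctions are present, and test it for reporter expression.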